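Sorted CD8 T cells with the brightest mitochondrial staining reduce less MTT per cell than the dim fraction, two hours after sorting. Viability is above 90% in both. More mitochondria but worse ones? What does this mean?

It doesn't show that they have worse mitochondria. MTT reduction largely reflects NAD(P)H supply and happens mostly outside mitochondria, so it often tracks glycolysis. I'd consider three explanations:

1. You probably sorted different cell states. Glycolytic effector cells can reduce more MTT than resting cells, and some memory and MAIT cells look dim because they pump out dye. Compare forward scatter and subset and activation markers, and restain with about 50 µM verapamil to test efflux. If composition differs, sort within one subset and size gate.
2. The stain may be inhibiting the cells that carry most of it, without killing them. Routine MitoTracker Green loading can lower succinate dehydrogenase activity in airway smooth muscle despite washing, though this may not apply to T cells or MTT. Compare MTT in unsorted cells across a dye titration, including no dye, and use the lowest workable concentration that matches unstained cells.
3. The fractions may recover differently from sorting. Repeat after an overnight rest, recounting live cells just before the assay, since sorter counts can overstate recovery.

I'd do the titration first because it needs no sort. If you used TMRE, CMXRos or MitoTracker Deep Red, brightness also depends on membrane potential, so confirm mass with TOM20 staining.

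To test quality directly, measure basal and FCCP-stimulated oxygen consumption relative to that mass. Include stained and unstained unsorted cells, since MTT could miss a dye effect on respiration. If cells are scarce, TMRM relative to MitoTracker Green, with an FCCP control, is a useful screen. Lower respiratory capacity per unit mass would support your idea, provided the dye alone doesn't lower it.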